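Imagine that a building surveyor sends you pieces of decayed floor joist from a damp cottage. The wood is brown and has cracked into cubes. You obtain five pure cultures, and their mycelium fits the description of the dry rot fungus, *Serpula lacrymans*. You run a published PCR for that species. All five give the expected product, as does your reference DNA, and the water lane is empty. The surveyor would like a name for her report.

For now, tell her "presumptive". Neither control asked whether those primers amplify anything else, and a relative from the same timber could look just as convincing. Plant pathologists meet this with Df/Dr, primers meant for *Verticillium dahliae* that can give an identical band from its lookalike, *Gibellulopsis nigrescens*. Your primers may be better, so find out by trying DNA from *Serpula himantioides*. Above all, sequence each culture's ITS region with the universal primers ITS1/ITS4, and build a tree with authenticated *Serpula* references. Give her the name of the species each culture groups with.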